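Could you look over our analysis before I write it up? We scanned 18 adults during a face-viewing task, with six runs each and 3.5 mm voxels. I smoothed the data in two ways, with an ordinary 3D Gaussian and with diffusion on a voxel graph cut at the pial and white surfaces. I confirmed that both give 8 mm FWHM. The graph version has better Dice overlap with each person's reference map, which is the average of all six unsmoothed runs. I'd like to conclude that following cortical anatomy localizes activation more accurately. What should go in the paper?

First find out whether the graph wins simply by smoothing less. FWHM measures spread along available connections, and your cuts leave a ribbon about one voxel thick. Expect it to average roughly a third as many voxels as the Gaussian. An unsmoothed reference containing the tested run probably rewards that lighter treatment.

1. Rebuild the references from independent runs, for example by scoring each run against the other five.
2. Process the test runs with no smoothing, and with both methods at 3, 6, 8 and 12 mm.
3. Generate several hundred volumes of unit-variance white noise on each person's grid. Pass them through each pipeline, using that person's graph and including any resampling. At every gray matter voxel, take the variance across volumes and compute N = 1/variance, the effective number of voxels averaged.
4. Narrow the Gaussian until its median N equals that of the 8 mm graph smoother, and analyze the real runs with it. This is the control your claim depends on. The match is approximate because real noise is spatially correlated, so check that the residual variances are similar too.
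5. Plot Dice, correlation and absolute error against N, with the unsmoothed result on every plot.
6. Report between-run reliability and the share of active voxels in gray matter separately, since maps can become more repeatable without becoming more accurate.

If the graph wins at matched N, you have support for an anatomical benefit. If both methods follow one curve, the amount of averaging is enough to explain your finding. If neither beats no smoothing, write that the graph degraded agreement less.

A real benefit is possible, though probably likelier with finer voxels than yours. Until these controls are done, claim only better agreement at equal FWHM, possibly because of weaker effective smoothing.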